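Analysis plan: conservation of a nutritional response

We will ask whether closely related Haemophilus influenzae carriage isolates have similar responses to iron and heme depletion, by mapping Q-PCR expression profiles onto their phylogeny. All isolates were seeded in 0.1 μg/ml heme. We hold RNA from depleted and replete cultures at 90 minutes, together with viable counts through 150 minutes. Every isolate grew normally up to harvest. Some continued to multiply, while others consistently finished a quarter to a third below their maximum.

A tree annotated with the present profiles could show an apparent loss of regulation in lineages whose RNA was simply unreliable. Under heme starvation, RNA yields can become too erratic for Q-PCR by the time counts peak, even when the subsequent fall is slight. We will therefore withhold the 90-minute samples of every declining isolate and correct the seed conditions before mapping anything.

Seed adjustment will come first. Each isolate will grow for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and 0.1, 0.5 or 2 μg/ml heme. We expect sensitive isolates to need about 2 μg/ml, but will extend the range if necessary. Cells will be washed once in phosphate-buffered saline with 0.1% gelatin and inoculated at about 2 × 10⁷ CFU/ml into NAD-supplemented broth containing 150 μM deferoxamine without added heme.

Each condition must then meet three criteria.

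1. Counts taken every 30 minutes through 150 minutes must show no reproducible decline.
2. Total RNA and target transcript yields must agree across independent cultures at all sampling times, including the earliest. Little is known about when the variability begins or how large it becomes, so we will not estimate it from counts.
3. Depletion must induce hitA, tbp1 and hxuC severalfold or more, restoring iron and heme must lower them, and ompP2 must remain stable. We will calculate 2^(−ΔΔCt), defining ΔCt as target minus gyrA Ct and ΔΔCt as depleted minus replete ΔCt.

We will record the lowest passing concentration for each isolate, then collect new RNA from the whole panel at the lowest concentration that passes for all. Supplementing only the sensitive isolates would confound ancestry with treatment, because milder starvation may provoke fewer secondary stress responses. Only profiles from the shared condition will be placed on the tree.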